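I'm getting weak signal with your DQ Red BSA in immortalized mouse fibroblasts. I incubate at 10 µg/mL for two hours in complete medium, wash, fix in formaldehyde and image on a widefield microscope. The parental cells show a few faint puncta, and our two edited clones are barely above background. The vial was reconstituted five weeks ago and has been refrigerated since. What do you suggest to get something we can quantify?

Most likely, too little probe is being taken up and digested, since serum albumin competes with it. Try 25 to 50 µg/mL for four to six hours in low-serum medium, then chase for an hour. If it's still faint, load overnight in complete medium.

Image live in phenol red-free medium with a Texas Red filter, because fixation can reduce signal and permeabilization washes out the fragments. Five weeks in solution may also contribute, so compare a fresh vial if available.

Optimize on parental cells, with unlabeled and 100 nM bafilomycin A1 controls, then measure background-subtracted intensity per cell at fixed exposure. Your clones may really be dimmer, so include a pH-insensitive fluorescent dextran to distinguish reduced uptake from reduced digestion.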